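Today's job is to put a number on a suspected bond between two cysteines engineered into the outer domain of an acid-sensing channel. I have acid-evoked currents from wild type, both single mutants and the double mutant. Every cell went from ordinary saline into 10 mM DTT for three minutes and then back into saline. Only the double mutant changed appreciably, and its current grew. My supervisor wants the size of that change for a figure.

Before I divide by wild type, I should ask whether it is a fair reference. It can fail when peroxide is used to drive linking, because peroxide may oxidize a lone engineered thiol and cause inhibition that DTT cannot undo. Wild type lacks that thiol, so the link gets too much credit. That is when a single-mutant correction and a brief pulse of dilute copper are worth the effort.

These cells, though, saw only saline and DTT. No peroxide was applied, and neither single mutant responded. An increase confined to the double mutant suggests that the bond formed spontaneously and was holding the current down. The ordinary comparison will do.

For each cell, I will take R as the acid-evoked current after DTT divided by that before. I will average by construct and report the fractional increase as R_double / R_wildtype − 1, with its uncertainty, plotting the single mutants alongside. The legend will call it a gain in whole-cell current on reduction, since I do not know what fraction of channels started out bonded or ended up free.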